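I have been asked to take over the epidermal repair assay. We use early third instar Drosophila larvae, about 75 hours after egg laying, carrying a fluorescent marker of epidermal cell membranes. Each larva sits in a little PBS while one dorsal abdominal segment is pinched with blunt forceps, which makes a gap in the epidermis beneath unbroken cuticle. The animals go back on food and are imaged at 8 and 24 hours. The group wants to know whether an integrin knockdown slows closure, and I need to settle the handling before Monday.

These animals have to live for a day after injury, so is there anything wrong with working in PBS? There would be if I were using a needle. A larva of this age is pressurized, and when its body wall is pierced in buffer, gut and fat body regularly come out through the hole. That is the reason for doing needle wounds under mineral oil, followed by ten minutes in the oil on ice.

Our pinch leaves the cuticle unbroken, however. The organs have no opening to pass through, and oil has no established benefit for this kind of wound. I will keep the PBS and run the assay as it stands.

1. I will collect knockdown and control larvae from the same laying window and rinse off the food.
2. I will immobilize both genotypes in the lab's usual way and place each animal, dorsal side up, in just enough PBS to keep it moist.
3. I will pinch the same segment every time with the same forceps, keeping force and duration as even as I can. Alternating genotypes will stop any drift in my technique from favoring one of them.
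4. I will put some larvae of each genotype through the same handling without a pinch, to see whether the knockdown disturbs the epidermis by itself.
5. I will image a subset straight away to check that the starting gaps are similar in size. Any animal whose cuticle I accidentally tear has a different injury, so I will record it and leave it out.
6. I will move the rest to fresh food and keep all the vials at one temperature.
7. At 8 and 24 hours, I will image the pinched segment and measure the remaining gap with the genotype labels hidden.

The existing handling suits the question, so I can book the microscope.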